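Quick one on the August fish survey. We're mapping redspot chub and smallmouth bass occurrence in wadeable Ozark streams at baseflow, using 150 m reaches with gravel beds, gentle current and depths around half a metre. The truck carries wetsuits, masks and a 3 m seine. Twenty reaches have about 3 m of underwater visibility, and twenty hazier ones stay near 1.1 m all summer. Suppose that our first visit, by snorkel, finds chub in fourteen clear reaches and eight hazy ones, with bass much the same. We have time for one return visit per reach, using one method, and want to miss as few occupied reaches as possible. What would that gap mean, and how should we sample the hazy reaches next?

A reach where you saw no chub may be empty, or it may hold fish that you missed. Your counts, 70% of clear reaches and 40% of hazy ones, mix those two possibilities. Haze shortens the distance at which you can recognize a fish, but it can also accompany silt or nutrients that change where fish live. With only twenty reaches per group, chance could produce a gap this large too. The similar bass pattern fits a shared viewing problem, although the two species also like similar streams.

It is tempting to reach for the seine, since a net does not need clear water. First ask how badly snorkeling is doing. If both groups were equally occupied, eight against fourteen would mean that it works a little over half as well in haze. At half a metre deep, 1.1 m of visibility still lets you see the bottom and identify nearby fish. You search a narrower strip, but over 150 m you have many chances, and you need only one sighting.

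Now consider what the net would have to do. Gravel and gentle current make hauling easy, and you could catch some juveniles. However, both species are quick swimmers that can dodge a 3 m seine or shelter among roots, logs and rocks, where it fishes poorly. This mild haze will hardly hide an approaching crew. A different method can find fish that the first overlooks, but that advantage probably does not make up for so many escapes. Looking again also gives you comparable repeat visits for estimating how often you miss fish.

Snorkel the hazy reaches again, moving slowly in closely spaced lanes that take in the cover. I am moderately confident this will miss fewer occupied reaches than seining. Treat the gap as possibly reflecting missed fish, since it does not yet show that either species occupies fewer hazy reaches.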